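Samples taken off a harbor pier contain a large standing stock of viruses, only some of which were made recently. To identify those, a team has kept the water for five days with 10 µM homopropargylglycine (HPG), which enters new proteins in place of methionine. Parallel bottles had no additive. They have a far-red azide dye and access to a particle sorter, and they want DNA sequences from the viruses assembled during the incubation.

Each virion crosses the laser once, giving a pulse proportional to its attached dyes. If it has n reachable alkynes and dye is in excess at concentration D, a simple model gives

attached dyes = n × [1 − exp(−kDt)],

where t is time and k depends on available Cu(I).

Because n is small, incomplete reaction can leave the pulse within the noise. This is why the customary 15–30 minutes can serve cells yet fail for virions. Increasing D probably increases nonspecific binding too, so keep D low and enlarge k and t. Time helps only while copper stays reduced, which requires generous ascorbate and the exclusion of oxygen. Removing oxygen should also protect DNA. The procedure follows from these needs.

1. Concentrate both sets of bottles on 100 kDa filters, rinsing three times with 0.02 µm-filtered PBS.
2. Sparge all buffers and reagents with argon.
3. Assemble fresh reactions of about 250 µL with 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM aminoguanidine, 25 mM sodium ascorbate and **only 0.1 µM AF647-picolyl-azide**.
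4. Leave them **for six hours in closed, almost full tubes**, unlit and at room temperature.
5. Remove reagents on 100 kDa filters, stain with SYBR Gold, store at 4 °C and sort within 12 hours.
6. Plot AF647 against side scatter. Draw the gate above the equally treated no-HPG sample, which also exposes chlorophyll overlap, and verify both stains on sorted particles microscopically.
7. Open the particles by liquid nitrogen freezing and alkali, then perform multiple displacement amplification and sequence.

The model does not explain why background can fall, and the separate contributions of the ingredients are untested. With unfamiliar water, run labeled and control aliquots for both 30 minutes and six hours. Compare separation at fixed settings and contig recovery at equal particle counts and depth, shortening only if resolution remains adequate. Amplifiable DNA need not be intact, so check genome integrity separately if it matters.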